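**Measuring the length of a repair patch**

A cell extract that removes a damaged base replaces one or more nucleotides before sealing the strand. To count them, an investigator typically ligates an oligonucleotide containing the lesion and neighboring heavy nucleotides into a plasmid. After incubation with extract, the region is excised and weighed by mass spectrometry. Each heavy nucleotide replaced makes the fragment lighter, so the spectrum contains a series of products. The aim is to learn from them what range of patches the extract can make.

The answer depends on the starting topology of the DNA. A circle closed by ligase is relaxed, and in Xenopus egg extract such circles can give almost no patches beyond two nucleotides. On negatively supercoiled circles, longer patches can be the majority, despite the extract's own topoisomerases.

The substrate should therefore be divided after exonuclease cleanup. One half receives DNA gyrase and ATP for about three hours at 37°C, and the other is mock-treated. Both are phenol-extracted and precipitated, and supercoiling is verified on a chloroquine or intercalator-free gel. The two are then repaired to completion in parallel, without prior incision of the lesion.

Two further precautions guard against underestimates. Several downstream sequences should be tried, because lower GC content can lengthen patches. Each flank should also be labeled in a separate substrate, because downstream labels miss excision 5′ of the lesion.

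Results are reported with their topology, sequence and extract concentration. Support for these effects is limited, and topology appears less influential in human whole-cell extract, so each new system needs its own comparison.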